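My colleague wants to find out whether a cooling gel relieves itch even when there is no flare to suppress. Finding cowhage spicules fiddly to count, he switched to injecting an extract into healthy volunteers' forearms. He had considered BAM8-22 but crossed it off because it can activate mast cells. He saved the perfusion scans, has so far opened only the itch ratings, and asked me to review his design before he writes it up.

Those sites probably flared, so they cannot support his claim. Cowhage spicules dilate about 1 cm², but injected extract dilates upwards of ten times that, apparently by reaching deeper mechano-insensitive C-fibres. He should measure the spread in his saved scans, then repeat with 50 µL injections of β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL. Rejecting BAM8-22 was unnecessary, because this low dose causes itch with at most local redness. Published support is thin, so he should first confirm itch without spreading flare on untreated skin, alongside vehicle and histamine controls.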